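The Canadian FRAX fracture calculator has one yes-or-no box for previous fractures. Someone with several old breaks gets the same entry as someone with one, so their extra risk is blended into a broad group and underestimated.

In zebrafish embryos injected with a plasmid, active gene-editing guides can look inactive when DNA comes from whole embryos. Unedited cytoplasmic copies probably outnumber the edited nuclear ones. In both cases, the part that matters is diluted by its companions.

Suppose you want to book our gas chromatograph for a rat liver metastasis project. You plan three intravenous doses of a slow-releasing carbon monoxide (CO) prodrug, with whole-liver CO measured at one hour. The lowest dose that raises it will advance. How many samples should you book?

Your reading would also be a blend. The liver's own CO corresponds to the broad patient group or the unedited plasmid, and delivered CO to the diluted part. In mouse lung, effective doses can leave the total apparently unchanged, probably for this reason. We suspect that rat liver could likewise push you toward excessive doses.

We have no correction factor or fractionation to offer, so don't book around a required CO increase. Check tolerability, then compare each dose with its CO-depleted product in about six tumor-bearing rats per group for two to four weeks. Choose dose and schedule from tumor response. Book CO samples only as descriptive data, which can show whether liver CO tracks that response.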